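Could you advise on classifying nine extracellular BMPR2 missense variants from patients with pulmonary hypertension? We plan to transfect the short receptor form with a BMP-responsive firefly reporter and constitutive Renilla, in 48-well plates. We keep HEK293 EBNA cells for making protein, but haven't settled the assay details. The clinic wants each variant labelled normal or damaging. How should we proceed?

Uneven transfection is the usual worry, but your Renilla corrects for that. I'd think harder about letting a stock chosen for one job represent ordinary cells in another. Such stocks have peculiarities that get credited to whatever is being tested. A favourite, easily manipulated strain of group B Streptococcus lacks its relatives' DNA-methylating system, and so understates their expression of one gene.

Your production line could similarly misrepresent patients' cells, perhaps by folding marginal receptors unusually well. The evidence is thin, but HEK293 EBNA can make a defective variant look normal in both signalling and surface expression, which would falsely reassure the clinic.

Use endothelial cells, and confirm in an unrelated non-production line, such as a liver-derived one. Set each host's thresholds from its own benign and pathogenic controls. Report normal only for variants that pass in both, damaging for those that fail in both, and indeterminate for the rest.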